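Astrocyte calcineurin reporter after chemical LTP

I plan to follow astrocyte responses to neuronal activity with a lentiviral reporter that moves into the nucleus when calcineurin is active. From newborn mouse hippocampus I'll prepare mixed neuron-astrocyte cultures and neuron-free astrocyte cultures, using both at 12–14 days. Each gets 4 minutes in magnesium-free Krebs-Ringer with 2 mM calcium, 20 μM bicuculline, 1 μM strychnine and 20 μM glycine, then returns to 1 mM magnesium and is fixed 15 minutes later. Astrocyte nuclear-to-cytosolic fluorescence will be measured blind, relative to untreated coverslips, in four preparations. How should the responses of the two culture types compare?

Let's follow an astrocyte through the experiment, starting in the mixed culture. By 12–14 days its neighbouring neurons have working synapses. When we remove magnesium and add bicuculline and glycine, they lose inhibition, their NMDA receptors open readily, and they begin bursting. Within seconds to minutes our astrocyte encounters glutamate and ATP, its calcium rises, and calcineurin starts dephosphorylating the reporter.

Now we put the same cell in a dish without neurons. Could the buffer activate it directly? Bicuculline and strychnine block inhibitory receptors and give it little reason to raise calcium. Glycine at 20 μM is a weak stimulus on its own, and cultured hippocampal astrocytes have little functional NMDA receptor response. Low divalent concentrations can open hemichannels and trigger ATP release, but we have kept 2 mM calcium, which largely prevents that. The solution changes may cause a brief calcium transient. To rival the mixed culture, however, these effects would need to produce sustained or repeated calcium rises, which is unlikely with four minutes of this treatment and gentle handling. Our neuron-free culture also tests this possibility directly.

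Next we restore magnesium and wait 15 minutes. Does our astrocyte lose the signal before fixation? Reporters of this kind, typically based on NFAT, enter the nucleus over several minutes and leave over roughly tens of minutes. The potentiated network may also stay more active after washout. We would need both an immediate end to signalling and unusually fast export to miss the response, so our fixation time is sensible.

We should therefore see a clear rise in astrocyte nuclear-to-cytosolic fluorescence in the mixed cultures, with some variation among cells, and little or no change in the neuron-free cultures, each relative to its own untreated coverslips. That pattern would support neuron-dependent activation of astrocyte calcineurin.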